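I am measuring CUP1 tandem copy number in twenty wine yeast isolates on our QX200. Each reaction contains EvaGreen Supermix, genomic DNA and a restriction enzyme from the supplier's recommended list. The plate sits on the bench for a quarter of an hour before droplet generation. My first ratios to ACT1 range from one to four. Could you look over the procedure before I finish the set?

The usual practice is to trust a recommended enzyme to work during setup, but some barely cut in this supermix at room temperature. HindIII-HF and BamHI-HF can need 37 °C, whereas ScaI-HF can cut on the bench. An unbroken CUP1 array counts as one molecule, so your ratios could be too low. The evidence covers few enzymes, so test yours.

1. Verify that it cuts within each repeat unit while sparing both amplicons.
2. Put 5.5 U of enzyme and about 140 ng of yeast DNA into each of two 22 µL reactions with 1× supermix.
3. Give one 15 minutes on the bench and the other 15 minutes at 37 °C.
4. Compare them on agarose with untreated DNA and a digest in the supplied buffer.
5. Choose a condition that reproduces that digest's smear. If neither does, switch enzymes or predigest and dilute.

Return to your normal DNA input for counting. Before finishing the set, confirm that any warming leaves blanks unchanged and that one isolate matches its predigested counterpart, since a smear can conceal joined repeats.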